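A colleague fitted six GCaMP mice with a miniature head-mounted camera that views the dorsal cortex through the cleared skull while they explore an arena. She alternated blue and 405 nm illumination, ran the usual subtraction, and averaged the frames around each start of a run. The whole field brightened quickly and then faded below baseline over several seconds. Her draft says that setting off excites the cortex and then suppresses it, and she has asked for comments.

The claim is premature. Through cleared skull, changes in light absorption by blood can produce this fast rise and slow fall without any calcium indicator, and 405 nm subtraction may leave both behind. She should image GFP-only mice with matching surgery, expression, camera and running speeds, process them identically, and claim calcium activity only where GCaMP clearly exceeds GFP. A glass window should remove most of the fast artifact, but the slow one persists. Evidence for these effects is limited, so her own GFP traces must show whether her correction works.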